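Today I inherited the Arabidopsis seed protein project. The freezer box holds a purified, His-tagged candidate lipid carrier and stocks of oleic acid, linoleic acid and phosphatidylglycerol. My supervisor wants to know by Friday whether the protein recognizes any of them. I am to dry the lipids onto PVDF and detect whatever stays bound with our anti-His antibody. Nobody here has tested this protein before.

A blank membrane would probably end this project, so I need to avoid a false negative. My habit of blocking first could cause one, perhaps because BSA settles over the tiny head groups. I will therefore let binding and blocking happen at the same time.

I will spot 0.5 µL of tenfold dilutions, from 10 to 0.01 mg/mL, and dry them for 45 minutes. Meanwhile, I will make fresh 3% BSA in PBS with 0.1% Tween 20 and add the carrier at 3 µg/mL. **The dry membrane goes directly into that mixture** for 1.5 hours of rocking at room temperature. Anti-His and HRP secondary follow for an hour each in blocking buffer, with four 10-minute PBS–Tween washes after all three incubations, and then chemiluminescence.

My controls will be solvent, a nonbinding lipid, an unrelated His-tagged protein and a known pair. Support for this order is thin, so I will image a pre-blocked duplicate alongside, with matched protein incubation. Any hit will need confirming by microscale thermophoresis.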